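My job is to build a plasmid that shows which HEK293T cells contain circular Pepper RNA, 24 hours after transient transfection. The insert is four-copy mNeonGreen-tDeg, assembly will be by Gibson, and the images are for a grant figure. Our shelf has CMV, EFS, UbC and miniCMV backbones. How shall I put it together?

Picking a backbone means picking a dose, for a protein that must do nothing until signalled. Oversupply tends to spoil that. Bacteria packed with the activator BjaR, for instance, turn on its target gene with no inducer present.

My equivalent would be reporter surviving without Pepper, so I'd call RNA-free cells positive.

EFS sounds like the safe compromise, but in these cells it already overshoots the dark range, probably by making protein faster than it's degraded. It gives bright controls and about twofold activation. I'll build with UbC, which gives about tenfold, and compare miniCMV, at about sixfold. Each gets tested at 24 hours with and without the same Pepper dose, and I'll keep the best ratio with a nearly dark control and enough signal to image.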